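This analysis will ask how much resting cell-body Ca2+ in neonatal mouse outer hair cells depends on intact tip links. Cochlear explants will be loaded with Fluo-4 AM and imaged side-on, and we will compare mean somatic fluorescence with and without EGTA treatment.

Whole-soma averages could understate the effect. In chick cochlea, breaking tip links roughly halves lower-soma fluorescence, while the punctate upper soma seems, from individual examples only, to stay bright. Whether mice behave similarly is unknown.

We will therefore load first, then image the same cells at non-saturating gain before and after EGTA, restoring normal Ca2+ before imaging. Upper, lower and whole soma will be compared with a sham. If neither half dims, we will check loading and transduction. Equal dimming will justify the whole soma. Otherwise, our default is the lower half, provided it responds.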